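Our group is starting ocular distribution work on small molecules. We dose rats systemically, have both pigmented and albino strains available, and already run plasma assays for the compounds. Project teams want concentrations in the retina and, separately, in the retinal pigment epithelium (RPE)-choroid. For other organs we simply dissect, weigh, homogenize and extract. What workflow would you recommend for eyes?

Add a short formalin step. Melanin can concentrate a compound so strongly in RPE-choroid that the specks left on unfixed retina dominate its assay. With a hundredfold difference between layers, one part contamination in a hundred gives twice the true value.

Take the aqueous and vitreous immediately after euthanasia, while the orbit still supports the globe. Next, leave the trimmed eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Less time leaves it floppy, and more makes it fragile. Open it at the limbus, remove the anterior structures and remaining vitreous, quarter it, and lift out the retina before peeling off RPE-choroid. Use histology to judge cleanliness.

Drug retention appears good in pigmented eyes, but allow for albino tissue reading a third to a half low. Experience covers very few compounds, so validate every drug and strain. Fix one eye per animal, process its partner fresh, and pool retina, RPE-choroid and sclera within each. Percent recovery is 100 × fixed/fresh concentration, and left-right differences in the fluids indicate noise. Pooling can conceal loss from retina alone.

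Finally, test your solvent on drug-loaded melanin beforehand. Strong binders may extract better when ethanol:water (4:1) includes 100 mM ammonium hydroxide.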